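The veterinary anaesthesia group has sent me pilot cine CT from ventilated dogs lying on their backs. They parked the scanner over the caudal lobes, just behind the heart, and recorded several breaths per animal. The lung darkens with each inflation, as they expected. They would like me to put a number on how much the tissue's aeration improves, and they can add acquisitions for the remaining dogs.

The scanner stays put while the lung travels tailwards, so subtracting frames mixes inflation with a change of tissue. What matters is the lung lying a few millimetres headwards of the plane. In pigs, that neighbouring lung is denser, by something like 3 HU for each millimetre towards the hila, and its arrival makes the inspiratory fall an underestimate. Not every lab finds this even in pigs, so I cannot borrow either the number or its direction for dogs.

My priority is therefore the local gradient. I will ask for three neighbouring slices captured together during ongoing ventilation, since a hold could recruit extra lung. With large airways and vessels excluded uniformly, regressing inspiratory density on position gives g, positive headwards. I also need paired volume scans, deformably registered and visually checked, to give mean tailward movement d at each PEEP.

I will then compute inspiratory density minus expiratory density minus g × d. As this is an unvalidated estimate, I will see whether following the tissue through the volumes gives a similar adjustment. The pilot results can only be labelled fixed-plane changes.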